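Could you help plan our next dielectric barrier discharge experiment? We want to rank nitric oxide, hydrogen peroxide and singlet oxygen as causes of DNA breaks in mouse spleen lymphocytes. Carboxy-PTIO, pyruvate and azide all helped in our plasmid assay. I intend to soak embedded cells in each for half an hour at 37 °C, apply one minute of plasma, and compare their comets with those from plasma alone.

Spend your first day with the discharge switched off. Put embedded cells through that exact soak with each scavenger, each solvent, buffer and a positive control. A compound that shields plasmid can injure living cells, making its target look unimportant in your ranking. Carboxy-PTIO can produce about 60% comet damage in lymphocytes with or without plasma. Findings vary, and it appears benign or protective in certain other systems, so let your spleen cells decide.

Wherever damage exceeds buffer beyond replicate noise, use a weaker or shorter soak and reconfirm plasmid protection. Failing that, substitute another compound.

Next, compare scavenger with vehicle at zero and several nonsaturating exposures, in at least three independent preparations. Include short exposures, because pyruvate and azide lose effectiveness during longer ones.

Inspect the raw curves. Only with low, matching baselines should you calculate protection as 1 − (S − S₀)/(V − V₀), where S is scavenger, V is vehicle and ₀ marks unexposed cells. Verify each assignment with unrelated chemistry, and list a species as undetermined if its scavenger's baseline stays high.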